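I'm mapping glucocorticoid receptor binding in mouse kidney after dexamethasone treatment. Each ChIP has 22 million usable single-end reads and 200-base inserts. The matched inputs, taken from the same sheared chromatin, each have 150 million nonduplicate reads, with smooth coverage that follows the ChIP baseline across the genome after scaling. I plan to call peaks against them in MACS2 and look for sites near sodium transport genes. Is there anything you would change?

Your plan is sound. An input can cause trouble when it is so sparse or uneven that it understates the local ChIP background. MACS2 may then accept weak bumps as peaks, and calling without the control helps to expose them. Your inputs are deep and already follow the ChIP baseline, so that weakness is absent. Use them.

For each animal, run:

`macs2 callpeak -t chip.bam -c input.bam -f BAM -g mm --nomodel --extsize 200 -q 0.05 -n kidney`

Give each run its own name, and leave the default scaling alone, which brings the larger library down to the smaller. The fixed extension keeps the calls tied to your measured inserts.

Next, filter out blacklisted regions and retain sites that recur across animals. As routine quality control, look for glucocorticoid response elements near the summits and for binding at established targets such as Fkbp5 and Per1. Record the settings and counts, and then annotate your transport genes, remembering that a nearby site makes a gene a candidate without proving that it is regulated.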